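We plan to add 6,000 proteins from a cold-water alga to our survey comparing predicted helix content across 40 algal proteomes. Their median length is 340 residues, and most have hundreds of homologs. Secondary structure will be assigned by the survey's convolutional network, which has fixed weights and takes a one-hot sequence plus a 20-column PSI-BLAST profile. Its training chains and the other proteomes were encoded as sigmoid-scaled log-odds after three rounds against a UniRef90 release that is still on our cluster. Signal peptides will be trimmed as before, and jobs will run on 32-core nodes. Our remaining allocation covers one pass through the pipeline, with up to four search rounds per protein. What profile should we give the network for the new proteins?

The network has fixed weights, so it interprets its 20 profile columns according to the encoding it was trained on. That encoding was sigmoid-scaled log-odds from three PSI-BLAST rounds against a particular UniRef90 release. The other 40 proteomes were treated the same way, and the release is still available. Any processing change applied only to this alga would be inseparable from an effect of living in cold water.

The allocation allows a fourth round, which might collect more remote relatives. Most of these proteins already have hundreds of homologs, however, so the added information should be small. Another round could also admit unrelated sequences or flatten the profiles, shifting helix calls for this species alone. A newer database would introduce a similar imbalance. Raw frequencies or unscaled scores would fit the same 20 columns and run without complaint, but would give the network numbers with the wrong meaning.

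I also need to consider whether the alga itself makes the established recipe unsuitable. Cold adaptation can alter amino acid composition, and profiles dominated by temperate homologs may mute that signal. This is a limit on interpreting the survey, though, and the one-hot input still carries the actual sequence. A minority of proteins will have shallow alignments, but that is probably true of the other algae too, and further iteration rarely rescues a search that finds almost nothing.

A median length of 340 residues is ordinary, signal peptides are being trimmed as before, and the number of cores should affect only speed. Three rounds fit within the budget, so nothing forces a shortcut.

I would give the network sigmoid-scaled log-odds profiles from three PSI-BLAST rounds against the original UniRef90 release, using the survey's existing software and settings, and leave the fourth round unused. Because there is only one pass, I would first rerun a handful of previously processed proteins and confirm that their stored outputs are reproduced, which should expose a changed default or column order at negligible cost. I am very confident that this is the right input for a fair comparison of helix content.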